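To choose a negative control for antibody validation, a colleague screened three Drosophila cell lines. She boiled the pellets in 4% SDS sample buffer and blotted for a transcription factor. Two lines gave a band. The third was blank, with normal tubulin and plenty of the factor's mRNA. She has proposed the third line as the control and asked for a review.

Repeat the extraction with 300 mM NaCl in the sample buffer before calling this line negative. Boiling in SDS does not guarantee full recovery, and tubulin only checks loading, so a weak expresser could look empty.

Lyse matched pellets from all three lines with and without salt, handle them alike, and blot equal cell numbers side by side. A reproducible new band that fades on knockdown disqualifies the control. The benefit is documented only for RGC-32 and may not extend to this factor. A lane that stays blank means undetectable under these conditions.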